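Brightfield biofilm assays are designed to measure how much matrix-bound growth a bacterial strain produces. They do it by detecting dark objects. After viruses burst cells, however, even strains without matrix can clump and earn high scores. Detection by outline admits anything with a suitable outline, whatever produced it.

**Exercise**

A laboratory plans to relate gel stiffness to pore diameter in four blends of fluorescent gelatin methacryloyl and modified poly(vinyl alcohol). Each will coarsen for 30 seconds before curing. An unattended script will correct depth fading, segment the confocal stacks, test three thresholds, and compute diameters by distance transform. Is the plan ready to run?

**Solution**

The script accepts each bright surface as a wall, just as the assay accepts each dark object as biofilm. The counterpart of a clump is a matrix droplet trapped in a pore. Because it introduces an internal boundary, it lowers the diameter. One affected blend could distort the whole relationship with stiffness, and all three thresholds could agree on the wrong value.

The plan therefore needs another step. Inspect pores in all four blends, and find matrix components wholly enclosed by pore in 3D. Do not fill holes slice by slice, which deletes real struts. Relabel confirmed droplets as pore space in a copy of each mask, calculate diameters from that, and validate them against manual wall-to-wall measurements.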